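A pharmacologist would naturally assume that a gene fully induced in the presence of cycloheximide, which blocks translation, requires no newly made protein. Some transcripts, however, are held back initially and recover later, probably because stress pathways activate and repressors are lost. A lone late sample misclassifies them. In general, agreement between groups at the finish does not establish agreement along the way.

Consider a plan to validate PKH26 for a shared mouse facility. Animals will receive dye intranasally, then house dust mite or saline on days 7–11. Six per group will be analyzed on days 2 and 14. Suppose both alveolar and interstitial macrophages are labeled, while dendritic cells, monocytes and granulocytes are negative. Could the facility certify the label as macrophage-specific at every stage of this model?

The claim covers an entire response, but the evidence comes from its two ends, leaving time for a difference to arise and disappear. Allergen and saline groups matching on day 14 are like treated and untreated transcripts matching after recovery. What goes unseen here is that dendritic cells can become positive during challenge, possibly by ingesting labeled cells. A later user harvesting on day 9 might trust the certificate and count them as resident macrophages.

The supposed result supports specificity only on the sampled days. Interstitial labeling is no defect, and its starting level should simply be recorded. For the wider claim, examine allergen-exposed mice during challenge week. A transcript can be sampled at its measured first rise, but the peak of dye uptake is unknown, so use both day 8 and day 11 or 12. Take three or four labeled mice per group and an undyed allergen control. Gate dendritic cells by low CD68 before viewing the dye, and require that they too remain near control levels, however clean the monocytes and granulocytes look.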